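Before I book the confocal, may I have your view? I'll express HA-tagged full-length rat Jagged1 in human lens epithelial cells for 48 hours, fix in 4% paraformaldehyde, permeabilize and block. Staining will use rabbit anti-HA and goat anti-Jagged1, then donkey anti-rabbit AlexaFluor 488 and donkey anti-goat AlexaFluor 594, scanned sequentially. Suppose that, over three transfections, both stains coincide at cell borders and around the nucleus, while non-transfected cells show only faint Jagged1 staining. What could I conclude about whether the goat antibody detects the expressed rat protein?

Let's draw two neighbouring cells, one HA-positive and one untransfected. The HA stain tells us where the rat protein is, and we expect it at the borders and in the perinuclear ER and Golgi. What else could make the red signal follow it?

First, green could leak into the red channel. AlexaFluor 488 is barely excited at 561 or 594 nm, and we scan sequentially, so leakage should be roughly a percent or less. Alternatively, the anti-goat secondary could bind the rabbit primary. With the usual cross-adsorbed donkey secondaries, that is also roughly a percent-level effect, and neither secondary targets the other. We would need a large fraction of the green signal to cross over to mimic convincing red staining. A transfected coverslip lacking the goat primary would show both backgrounds cheaply.

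Second, Jagged1 can activate Notch and induce endogenous Jagged1, and 48 hours is long enough for that. Could the goat antibody be seeing only induced human protein? A strong plasmid promoter commonly gives roughly ten to a hundred times a low endogenous level, whereas we might expect induction of a few fold. More tellingly, Jagged1 signals to adjacent cells, so induction should brighten HA-negative neighbours. Instead, we have faint untransfected cells and red staining that follows HA even inside the expressing cells. Rat and human Jagged1 are also roughly 95% identical, so recognition of the rat protein is much the simpler explanation.

We can therefore conclude that the goat antibody detects the expressed rat Jagged1 in paraformaldehyde-fixed, permeabilized cells under these staining conditions. The faint signal elsewhere is compatible with endogenous human Jagged1 or background, and this experiment doesn't distinguish those or establish sensitivity at native rat expression levels. For the question you are asking, the design is sound, so go ahead and book the confocal.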